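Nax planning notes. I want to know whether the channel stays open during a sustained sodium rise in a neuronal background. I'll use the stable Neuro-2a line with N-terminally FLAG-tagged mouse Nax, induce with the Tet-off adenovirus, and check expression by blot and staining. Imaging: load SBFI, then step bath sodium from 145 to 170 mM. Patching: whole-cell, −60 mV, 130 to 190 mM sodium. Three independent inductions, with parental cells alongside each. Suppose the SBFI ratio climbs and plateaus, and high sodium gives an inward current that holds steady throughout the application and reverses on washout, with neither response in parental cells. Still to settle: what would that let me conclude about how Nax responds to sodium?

The two measurements carry different weight. An SBFI plateau could reflect continuing influx balanced by pumping, or influx that has subsided, so imaging mainly establishes that sodium enters. Voltage clamp addresses persistence directly: a channel that inactivated would give a sagging current while sodium stayed high. The unresponsive parental cells argue against osmotic effects or junction potentials as the source.

One concern is that the N-terminal FLAG tag could alter gating. To change the answer, it would have to abolish an inactivation process that untagged Nax possesses. That is a large, specific effect for an eight-residue addition to a very large channel. Fast inactivation in this family depends on the domain III–IV linker, which is divergent in Nax, and a sustained response fits its role as a sodium sensor. A small shift in sensitivity is conceivable, but a persistent current created by the tag is unlikely.

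Another consideration is that raising sodium increases current through a channel that is already open. Going from 130 to 190 mM shifts the sodium equilibrium potential by about 10 mV and could increase an existing inward sodium current by up to roughly 45%. That would require a standing Nax current at least about twice the size of the evoked step, which should be evident in the holding currents relative to parental cells. This bears on whether sodium opens the channel, but either way a steady current means it keeps conducting.

The result would support the conclusion that Nax in Neuro-2a cells carries a sustained, reversible sodium influx when extracellular sodium rises, without appreciable inactivation or desensitisation over the application tested at −60 mV. A small baseline current would further support activation by sodium. The claim applies to the channel population over that duration, and the two concentration steps do not define a precise threshold.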